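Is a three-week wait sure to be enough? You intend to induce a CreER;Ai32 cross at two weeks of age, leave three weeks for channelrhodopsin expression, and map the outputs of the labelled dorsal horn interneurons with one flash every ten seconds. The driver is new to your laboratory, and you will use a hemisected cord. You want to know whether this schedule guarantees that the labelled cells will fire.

The schedule is a sound starting point, but it is no guarantee. In young Nos1-CreER;Ai32 mice, photocurrents are much larger three weeks after tamoxifen than at one week. Another driver may have different timing, and even constitutively expressing populations vary in how reliably they spike.

Patch labelled cells in the hemisected cord under your mapping light. Deliver ten 5 ms pulses at each of 0.1, 2 and 10 Hz and count the successes. Then measure photocurrent at −70 mV with a 500 ms step.

- If the current is tiny and there are no spikes, test again later or try stronger light.
- If the current is large but spiking is poor, extra waiting may not help. Leave silent targets unclassified.
- If only 2 or 10 Hz fails, avoid the failing rates.
- If spikes are dependable at 0.1 Hz, proceed.

When the cells pass, give each target ten pulses at 0.1 Hz, look for short, invariant latencies, and confirm apparently monosynaptic responses with tetrodotoxin plus 4-aminopyridine.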